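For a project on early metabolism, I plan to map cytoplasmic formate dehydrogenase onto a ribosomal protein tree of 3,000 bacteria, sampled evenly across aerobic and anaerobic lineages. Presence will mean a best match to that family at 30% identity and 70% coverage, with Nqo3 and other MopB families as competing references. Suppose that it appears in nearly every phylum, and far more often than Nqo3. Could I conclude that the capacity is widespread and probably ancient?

You would be tracing the history of a reaction with a measurement that mostly follows the history of a fold. Descendants of one protein can remain similar long after some have stopped binding the cofactor, and the loss of one ligand hardly registers in their scores.

Nqo3/NuoG is a cofactor-less relative of your enzyme, and it travels with complex I, which is very widely distributed. Counting it would fill in branches where formate dehydrogenase is absent and could push the inferred origin too far back. A low Nqo3 count would itself be a warning: if many genomes encode complex I but seem to lack NuoG, that subunit may be sitting in your enzyme column.

As it stands, the result would show only widespread formate dehydrogenase-like homologs. Competing references don't stop a substantial share of such hits from being NuoG, so each one needs its metal ligand verified before it counts as a presence.

Go back to the DNA and translate whole genes, allowing for selenocysteine. Align every candidate with characterized catalytic and cofactor-less proteins, using an enzyme structure to distinguish the metal-ligand column from the iron-sulfur cysteines. Keep those with cysteine or selenocysteine, drop those clearly without, and flag the rest as unresolved. Test the calls against a protein tree and gene neighbourhoods. Then report how many hits were dropped, and redraw the distribution with and without unresolved candidates before inferring anything about ancestry.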